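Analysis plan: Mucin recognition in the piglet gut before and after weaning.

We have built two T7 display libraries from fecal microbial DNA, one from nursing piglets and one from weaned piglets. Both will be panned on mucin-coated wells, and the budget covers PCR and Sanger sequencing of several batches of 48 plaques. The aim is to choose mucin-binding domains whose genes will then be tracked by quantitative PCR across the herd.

The conventional design would sequence plaques after three rounds and treat them as candidates. However, net enrichment on glycans may be just 10- to 15-fold per round, leaving a clone that began at 10⁻⁸ no commoner than about one in 30,000. The herd survey would then probably track irrelevant genes.

Selection length. We will use n = log(target odds / starting odds) / log(E), with odds defined as f/(1−f) for clone fraction f, and E as enrichment across a whole round, including amplification. Moving from 10⁻⁸ to 10% requires roughly six or seven rounds. Both libraries are therefore scheduled for eight.

Calibration. Because support for the assumed E is narrow, a known mucin binder will be mixed with insertless phage at 10⁻⁴, 10⁻⁶ and 10⁻⁸ and monitored by plaque PCR. Its per-round change in odds will replace our assumption.

Panning. Input will be about 3,000 copies per clone. Binding will run overnight at 4°C initially and for two hours at 37°C subsequently. Blocking will alternate every two rounds between 3% BSA and 5% skim milk. After six washes with Tween and three without, phage will be eluted with competing sugar for one hour at 37°C. An aliquot will be titered, the rest amplified, and every round archived.

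Candidate calling. Candidates must recur by insert size and sequence. Neither a rising titer nor an empty early screen will end selection, since N plaques reveal a clone with probability of only 1−(1−f)^N.

Validation. Primers will be designed only for domains that bind as purified proteins, preferably on glycan arrays, where multivalency helps reveal weak interactions. Specificity will not be inferred from the eluting sugar.

Interpretation. Prolonged selection may retain few sequences, chiefly from abundant organisms, and can lose binders to faster competitors. Failure to recover a domain will not be reported as its absence from that age group.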